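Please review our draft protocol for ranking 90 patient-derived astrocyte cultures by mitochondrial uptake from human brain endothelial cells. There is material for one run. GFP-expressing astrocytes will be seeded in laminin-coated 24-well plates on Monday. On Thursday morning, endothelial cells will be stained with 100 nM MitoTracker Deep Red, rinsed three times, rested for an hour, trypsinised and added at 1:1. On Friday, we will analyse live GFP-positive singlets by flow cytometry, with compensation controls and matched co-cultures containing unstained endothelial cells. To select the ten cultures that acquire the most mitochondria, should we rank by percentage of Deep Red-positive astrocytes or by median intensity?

Before choosing a statistic, we need Deep Red in an astrocyte to mean that endothelial mitochondria have arrived. GFP and singlet gating should exclude most donor cells and attached pairs, compensation handles spillover, and the unstained co-cultures establish autofluorescence. So we can be fairly sure that the signal is dye associated with astrocytes.

Now we ask how it got there. MitoTracker works well for showing mitochondria within a stained cell, where it only has to concentrate in them. To trace transfer, it must also stay with those organelles overnight beside unstained cells. Although Deep Red is thiol-reactive, retention is incomplete, and dye can leave the donors and label a neighbour's own polarised mitochondria. Three rinses and an hour's rest remove free dye, but we are still adding a large intracellular reservoir at 1:1 for about a day. Real transfer usually involves a small share of donor mitochondria, so dye movement could easily exceed it.

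Could we treat that as a constant background? Dye accumulation depends on mitochondrial mass, membrane potential and contact with donors, all of which may differ between patients. Percentage positive could then saturate, while median intensity could rank cultures by their own mitochondrial properties. Our unstained controls contain no dye and cannot reveal this. Conditioned medium or a transwell would detect some leakage, but would miss dye passed at cell contacts and give us no valid correction.

With either statistic, we run a substantial risk of spending our only material on the wrong ten cultures. We should postpone Monday's seeding and replace the dye with donors expressing a mitochondrially targeted red or far-red fluorescent protein. We should first pilot those donors on expendable astrocytes, confirming that the signal is detectable by flow and lies inside the cells by imaging. Then we can rank by background-subtracted mean reporter intensity across all live astrocyte singlets, which captures both the frequency and the amount of uptake even when the median cell acquires nothing.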